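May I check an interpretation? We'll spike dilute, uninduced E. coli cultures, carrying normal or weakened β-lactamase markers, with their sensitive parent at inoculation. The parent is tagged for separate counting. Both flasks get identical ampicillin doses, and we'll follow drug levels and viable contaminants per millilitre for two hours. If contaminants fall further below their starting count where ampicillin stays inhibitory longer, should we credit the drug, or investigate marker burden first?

You won't confuse contaminants with cells that have shed the plasmid, thanks to the tag.

A change with two consequences does invite misattribution. In induced cultures, a weaker marker improves retention even without ampicillin, probably because less burdened carriers compete better. But that alternative needs an outcome that relative growth can shift. You are counting absolute deaths in fresh, uncrowded medium, and a neighbour's saving on protein synthesis cannot kill a cell. Ampicillin can, and slower degradation does help to exclude sensitive cells at inoculation.

So credit the drug. Run the comparison as planned, and present the viable counts alongside the time for which ampicillin remained inhibitory.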